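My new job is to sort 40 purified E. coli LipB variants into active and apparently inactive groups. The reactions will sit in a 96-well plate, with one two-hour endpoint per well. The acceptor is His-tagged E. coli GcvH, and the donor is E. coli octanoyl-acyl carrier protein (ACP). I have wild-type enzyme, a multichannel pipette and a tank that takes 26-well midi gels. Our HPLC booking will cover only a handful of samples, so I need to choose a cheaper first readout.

My first instinct is to use native gels, because 126 Da on 16 kDa sounds invisible with SDS. But that assumes mobility follows mass, which is unreliable for a small acidic protein that binds SDS poorly. Octanoyl-GcvH actually runs ahead of apo-GcvH on 12% SDS-PAGE, and the pair is more distinct than on 12% native gels. Working in a plate changes nothing about that.

So I will stop every well with SDS loading buffer to 1× and score the lower GcvH band as product. Since the midi format is new to me, I will first run apo protein mixed with a wild-type endpoint, and tune the load and running time until I see two bands.

The donor could fool me, because ACP migrates near 18 kDa, roughly double its real mass. Each gel therefore gets a donor-only lane, along with apo, no-enzyme and wild-type lanes. I would need native PAGE if I wanted to distinguish the forms of ACP itself.

These calls will be qualitative. I will spend the HPLC time on borderline variants, using separate aliquots quenched in 0.1% trifluoroacetic acid, and verify one product by intact mass.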